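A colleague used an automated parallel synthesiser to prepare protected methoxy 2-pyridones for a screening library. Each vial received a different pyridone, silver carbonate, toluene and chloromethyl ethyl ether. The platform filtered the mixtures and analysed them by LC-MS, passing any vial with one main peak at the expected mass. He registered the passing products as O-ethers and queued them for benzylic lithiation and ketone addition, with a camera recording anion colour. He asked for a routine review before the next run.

The queue should be paused, because these products are probably N-protected. The silver rule can reverse with chloromethyl ethyl ether, and a single peak of the correct mass fits either isomer. The camera will not help, since an N-protected pyridone can develop the normal purple colour without adding to ketone.

He should obtain carbon spectra and locate the protecting-group methylene. About 91 ppm indicates oxygen, and 71–78 ppm indicates nitrogen, which HMBC correlations to both nitrogen-flanking carbons will confirm.

For the remakes, he should remove silver from the programme and dispense pyridone in dry DMF (0.3 M), DIPEA (2 equivalents) and finally chloromethyl ethyl ether (3 equivalents), keeping this volatile carcinogen contained. Three hours at room temperature should be followed by water, ethyl acetate extraction, crude NMR and separation on silica.

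A severalfold preference for oxygen is plausible, but it has little support across different rings. Each scaffold therefore needs its own isomer assignment and a small test addition. Where the ratio is poor, solvent polarity is the first variable to screen.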